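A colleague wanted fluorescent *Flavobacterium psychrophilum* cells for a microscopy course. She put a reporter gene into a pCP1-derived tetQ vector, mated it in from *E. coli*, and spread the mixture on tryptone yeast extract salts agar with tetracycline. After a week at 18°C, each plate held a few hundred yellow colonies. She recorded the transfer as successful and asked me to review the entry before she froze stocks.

Growth on selective agar is usually read as transfer, but here tetracycline can let hundreds of plasmid-free recipients form colonies by days 6–7. Her count establishes neither success nor failure.

She should replace the tetQ coding sequence with aac(6′)-aph(2″), keep its expression signals, and select on 10 µg/mL gentamicin. Real transconjugants should appear in 3–4 days. Because support for this comes from one strain, she should also run an identical mating with a plasmid-free donor, pick while those plates remain empty, and extract the plasmid from restreaked colonies before freezing anything.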